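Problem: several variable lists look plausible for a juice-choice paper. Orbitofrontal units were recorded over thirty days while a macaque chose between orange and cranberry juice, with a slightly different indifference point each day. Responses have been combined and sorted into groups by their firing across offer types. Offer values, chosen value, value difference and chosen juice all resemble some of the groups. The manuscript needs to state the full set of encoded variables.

Fix the number of variables independently before picking a list. Use prior evidence, or regress responses on the candidates and keep adding variables while each accounts for at least a further 5% of responses.

Next, rank the lists. Within pools of similar indifference points, centre and unit-normalise responses and candidates, mirror the responses, and confirm that they cluster more than category-free simulations do. Run spherical k-means at several cluster counts. For each list, label responses by their closest signed variable. Calculate adjusted mutual information between the two labellings: subtract chance-expected mutual information from the observed value, then divide by the larger entropy minus that same expectation. Average over pools by size, and show the winner for every list length.

Simply taking the overall maximum tends to give too short a list. Value variables correlate and daily preference changes spread their clusters, which probably merges them. The chance correction also penalises additions. Losing about half is plausible, although support for that figure is limited. Measure your own shortfall by simulating known variables with matching correlations, noise and session differences.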